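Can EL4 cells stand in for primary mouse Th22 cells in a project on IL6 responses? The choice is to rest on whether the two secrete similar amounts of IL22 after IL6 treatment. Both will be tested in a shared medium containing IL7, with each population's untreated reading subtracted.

Write IL22 per viable cell as baseline B, plus A from IL6, S from IL7 and J requiring both. The planned subtraction gives (B + A + S + J) − (B + S) = A + J. In EL4, IL7 enhances IL6's effect but induces nothing alone, so J is positive although S is zero. For Th22 cells, J is unknown. Matching totals could therefore conceal different values of A.

Measure A as IL6 minus vehicle without IL7, and judge the substitution on both differences. If the Th22 cells need IL7, keep it and make your verdict conditional on IL7.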